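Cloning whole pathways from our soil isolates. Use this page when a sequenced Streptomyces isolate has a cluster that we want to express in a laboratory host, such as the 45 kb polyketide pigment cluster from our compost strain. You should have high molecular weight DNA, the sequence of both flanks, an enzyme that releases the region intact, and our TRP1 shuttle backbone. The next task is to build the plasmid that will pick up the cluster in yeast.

1. Amplify about 1 kb from each boundary, within the released fragment, because 50 bp hooks can fail outright.
2. Assemble left arm, ADH1 promoter, short PmeI linker, URA3 and right arm, preserving genomic orientation. The arms go outside because the promoter–gene gap tolerates only about 130 bp.
3. Linearize with PmeI, which must cut only once, so that reclosure restores URA3.
4. Cotransform spheroplasts with digested DNA and select for TRP1 on 1 mg/ml 5-fluoroorotic acid. Reclosure kills, while capture removes URA3.
5. Verify by PCR and digestion, since success rates are poorly established.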